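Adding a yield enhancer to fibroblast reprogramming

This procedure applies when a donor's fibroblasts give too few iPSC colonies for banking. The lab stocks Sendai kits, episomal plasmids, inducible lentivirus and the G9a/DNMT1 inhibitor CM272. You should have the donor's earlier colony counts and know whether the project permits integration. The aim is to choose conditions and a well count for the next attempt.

The usual approach is to add the enhancer to the most efficient vector and plate extra wells in case it disappoints. With CM272 and Sendai, however, every well may fail together.

1. Leave CM272 out of Sendai production. It induces interferon response genes, which probably halt the RNA replication needed to supply the factors. The drug cannot reprogram cells alone.
2. Change vector if you need the enhancer. It can roughly triple yield with episomal plasmids or lentivirus. Treat after plasmid transfection, or immediately before doxycycline with inducible lentivirus.
3. Begin at 200 nM for 48 hours. Confirm reduced H3K9me2 relative to total H3 and continued growth, because slightly higher doses slow proliferation.
4. Calculate Sendai wells as colonies required divided by untreated colonies per well, since treated wells may contribute nothing.
5. Confine any combination to three wells per arm, tracking vector RNA and viability for a week. The warning rests on little evidence, and vector loss from healthy cells would support the suspected antiviral cause.
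6. Score colonies per cell seeded near day 30 against vehicle, matching donor and vector to isolate the drug's effect.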